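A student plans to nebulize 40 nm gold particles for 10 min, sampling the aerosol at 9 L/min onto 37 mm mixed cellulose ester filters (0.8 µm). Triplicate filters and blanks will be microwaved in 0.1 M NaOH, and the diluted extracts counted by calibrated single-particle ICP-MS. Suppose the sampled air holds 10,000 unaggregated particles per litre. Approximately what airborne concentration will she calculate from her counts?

Let's start with what reaches the filter. Ten minutes at 9 L/min gives us 90 L of air, containing 900,000 particles. The instrument registers a burst of gold ions for each particle entering the plasma, and calibration for flow and transport efficiency converts those bursts into a number concentration. With no airborne gold, we would see only occasional blank events, since dissolved cellulose ester does not produce gold pulses.

Could 40 nm particles slip through a filter rated at 0.8 µm? They are twenty times smaller than the rating, but in air this membrane does not act as a simple sieve. It is a tortuous network roughly 150 µm thick, and particles this small diffuse into its surfaces and stick. We would need tens of percent to escape before our approximate answer changed, whereas likely penetration at this flow is around a percent or less.

Could we lose counts during extraction? Hot dilute NaOH breaks down the membrane and releases the particles, while metallic gold resists it. Aggregation would merge several particles into one event, but the suspension is extremely dilute. If we assume a 40 mL final volume, we have about 22,500 particles per mL, so collisions during preparation are rare. Some loss to vessel walls is plausible, but probably modest. Each particle contains about 0.65 fg of gold, normally well above the detection threshold even with some sodium suppression. At an illustrative 0.3 mL/min uptake and 5% transport efficiency, we get roughly 340 events per minute, with negligible overlap.

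We should therefore expect her to calculate approximately 10,000 particles per litre, or 10 per cubic centimetre, perhaps slightly less through handling losses. She gets there by multiplying the blank-corrected concentration by the extract volume and any further dilution factor, then dividing by 90 L.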